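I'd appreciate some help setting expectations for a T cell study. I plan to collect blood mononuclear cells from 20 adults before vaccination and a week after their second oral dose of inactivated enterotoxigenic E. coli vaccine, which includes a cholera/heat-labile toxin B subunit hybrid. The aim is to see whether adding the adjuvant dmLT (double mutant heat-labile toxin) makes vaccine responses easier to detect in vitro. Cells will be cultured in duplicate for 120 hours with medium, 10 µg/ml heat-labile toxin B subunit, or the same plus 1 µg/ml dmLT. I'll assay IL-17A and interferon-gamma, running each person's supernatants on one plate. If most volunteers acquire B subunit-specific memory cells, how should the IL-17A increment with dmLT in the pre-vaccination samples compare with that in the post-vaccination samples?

Let's define the increment as IL-17A with B subunit plus dmLT, minus IL-17A with B subunit alone. dmLT mainly encourages antigen-presenting cells to supply signals such as IL-1β and IL-23, which amplify IL-17A from T cells that are recognizing antigen. Before vaccination, we expect few B subunit-specific memory cells, and five days will prime very few naive ones. A week after the second dose, responding cells should be circulating, giving the adjuvant more to work on.

Could dmLT simply be supplying more antigen? About 70% of its mass is B subunit, so we add roughly 0.7 µg/ml to the existing 10. Even with a linear dose response, that gives only about 7% more signal, and less near saturation. It cannot reasonably explain a substantial increase.

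We might also wonder whether the excess free B subunit competes with dmLT for GM1. It could reduce uptake, but toxin-type signalling needs only a small fraction of the available receptors, and the competition is the same at both visits. It is more likely to limit the size of the effect than to change the comparison.

Finally, dmLT could induce some IL-17A independently of vaccination, or recall responses from earlier natural exposure. That would raise the pre-vaccination increment in some people, but it should contribute similarly at both visits, so our paired comparison accounts for it.

We should therefore expect a small or negligible increment before vaccination and a clearly larger one afterwards in most responders, making vaccine responses easier to detect. We should compare each person's absolute increments, since fold changes over near-zero baselines are unstable. Previously exposed volunteers may respond at both visits, and interferon-gamma need not be enhanced to the same extent.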